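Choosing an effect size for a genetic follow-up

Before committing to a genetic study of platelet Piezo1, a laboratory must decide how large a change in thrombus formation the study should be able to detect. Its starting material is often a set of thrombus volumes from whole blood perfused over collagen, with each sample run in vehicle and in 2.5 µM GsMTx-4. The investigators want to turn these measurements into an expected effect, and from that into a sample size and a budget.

The customary approach takes the percentage lost with GsMTx-4 as the expected effect, but that figure can be too large. This dose also suppresses calcium responses through the ATP-gated channel P2X1 by roughly 40%. Ectonucleotidases keep P2X1 functional in blood, where blocking it fully removes around a third of thrombus volume. An inflated effect leads to an undersized study, so obtain a better estimate first.

1. Validate the blocker. In Fura-2-loaded washed platelets with external calcium and 0.32 U/mL apyrase to prevent desensitisation, 1 µM NF449 must eliminate the response to 10 µM α,β-methylene ATP. Measure the effect of your GsMTx-4 dose here too.
2. Prepare four solvent-matched portions of each blood sample: vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N) and the combination (NG). Allow thirty seconds with GsMTx-4, perfuse, and measure volumes.
3. Compute 100 × (1 − NG/N) for each donor. This is the decisive step, since it measures inhibition with P2X1 blocked on both sides.
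4. Compute 100 × (N − NG)/C to express the same loss as a share of untreated volume. The pathways can overlap, so neither figure's gap from the simple estimate is a pure measure of off-target action.
5. Inspect the controls. If N matches C, investigate desensitisation or antagonist failure, particularly in recalcified citrated blood. GsMTx-4 should also spare collagen-induced aggregation in stirred suspensions.
6. Calculate sample sizes using both estimates and their variability, stating each denominator, and budget for the more demanding case.

The approximate sizes given here rest on limited evidence, and the volume figure applies to PPACK-anticoagulated blood, so rely on your own measurements. The planning value describes a P2X1-independent, GsMTx-4-sensitive component. Whether Piezo1 accounts for it is what the genetic work must establish.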